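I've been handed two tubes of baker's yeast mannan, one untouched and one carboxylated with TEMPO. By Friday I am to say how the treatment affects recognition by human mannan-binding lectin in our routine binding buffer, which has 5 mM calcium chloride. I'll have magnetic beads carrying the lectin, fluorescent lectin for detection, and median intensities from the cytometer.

I should expect a lower signal from the treated tube, but a single buffer would conceal how conditional that is. Going to 30 or 100 mM calcium chloride restores part of it without altering the untreated signal. I'll dilute both samples until they are below saturation and compare them at 5, 30 and 100 mM, each with its own blanks and the same calcium from capture through detection. Since the reason for the recovery is unknown, I can't call the high-calcium result more accurate. I'll show all three and draw Friday's conclusion from 5 mM.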